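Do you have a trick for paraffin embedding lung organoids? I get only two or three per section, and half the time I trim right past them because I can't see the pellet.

Concentrate the organoids in a small plug of HistoGel or 2% agarose, and colour it so you can see it in the wax.

Pool three to six domes and remove the Matrigel with cold recovery solution, since leftover gel keeps organoids spread apart. Use BSA-coated tubes and wide-bore tips to limit losses. Fix in 4% PFA for 30 to 60 minutes, wash, and stain briefly with haematoxylin so the organoids themselves are visible.

Remove nearly all the liquid, add 30 to 50 µL of molten gel to the prewarmed tube, and spin immediately at about 300 g for a minute. Set it on ice, ease out the plug and dab the organoid end with tissue marking dye, which survives processing. Process between biopsy sponges on a short cycle, then embed with the marked end down. Eosin in the last alcohol also works if you have no dye.

Start collecting 4 to 5 µm ribbons as soon as you reach the colour, and check an unstained section every 20 to 30 µm with the condenser lowered. Keep the intervening ribbons, because the best layer may be only 100 to 200 µm deep.

If organoids are scarce or collapse on release, fix the whole dome and encase it in agarose. You'll get fewer per section but lose almost none.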